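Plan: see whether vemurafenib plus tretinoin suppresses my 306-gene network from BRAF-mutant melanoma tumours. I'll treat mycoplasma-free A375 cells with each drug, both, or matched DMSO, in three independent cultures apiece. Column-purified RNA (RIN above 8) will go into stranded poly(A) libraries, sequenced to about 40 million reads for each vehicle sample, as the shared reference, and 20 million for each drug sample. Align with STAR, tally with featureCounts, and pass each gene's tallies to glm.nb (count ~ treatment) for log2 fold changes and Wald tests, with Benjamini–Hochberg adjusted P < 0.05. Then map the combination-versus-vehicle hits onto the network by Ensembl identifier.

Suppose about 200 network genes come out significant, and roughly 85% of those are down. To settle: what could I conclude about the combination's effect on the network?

The main concern is whether lower counts mean lower expression. Unlike DESeq2, glm.nb does not normalise for library size, and count ~ treatment contains no offset. With 20 million reads per drug sample and 40 million per vehicle sample, an unchanged gene will show half the counts, a log2 fold change near −1. Consistent cultures will make many such genes significant, and Benjamini–Hochberg adjustment cannot remove the bias. A gene that truly doubles will look unchanged. This artefact is large enough to produce a result like 170 downward hits among 200.

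A second concern is specificity. Vemurafenib broadly alters transcription and proliferation in A375 cells, so even real decreases need comparing with those in similarly expressed genes outside the network.

As analysed, the result would not establish that the combination suppresses the network. The downward excess most likely reflects sequencing depth in large part, and should also appear across the genome and with each single drug. The existing counts can be refitted with DESeq2, edgeR or an offset for log effective library size. Network suppression should then be tested against an expression-matched background, and the combination compared with vemurafenib alone to establish what tretinoin adds.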